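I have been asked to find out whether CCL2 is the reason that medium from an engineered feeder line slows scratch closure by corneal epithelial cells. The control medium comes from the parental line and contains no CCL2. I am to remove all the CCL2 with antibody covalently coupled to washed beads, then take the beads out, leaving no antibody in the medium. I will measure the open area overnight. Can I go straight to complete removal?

My first thought is of Swan-71 trophoblasts in medium from *Brucella*-infected decidual cells. A modest dose of antibodies against CXCL8 and CCL2 restores their closure, while double that dose fails and slows the controls too. The cells probably need a little chemokine, although something harmful in the antibody preparations could also explain it.

Could either thing happen to me? My control medium has no CCL2, so stripping it from the test medium only brings that medium down to the control level. No antibody reaches the cells, so any CCL2 they make themselves stays available, and I am not adding an antibody preparation to the wells. I have no reason to look for a partial depletion.

I will treat both media with anti-CCL2 beads and with isotype beads, keep untreated portions of each, and confirm removal by ELISA. I will photograph the scratches while the control gap is still open. If only the specific beads restore closure to the untreated control level, I will conclude that CCL2 contributes. I am going ahead with complete removal.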